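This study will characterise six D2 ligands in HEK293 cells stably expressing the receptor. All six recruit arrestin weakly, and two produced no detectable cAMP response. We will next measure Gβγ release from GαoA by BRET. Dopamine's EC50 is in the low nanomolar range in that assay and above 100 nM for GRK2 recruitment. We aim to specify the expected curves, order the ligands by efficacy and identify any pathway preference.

**Prediction.** We expect all six ligands, including the cAMP-negative pair, to reach 95-100% of dopamine's GαoA maximum. Dopamine's potency gap indicates enough receptor reserve for weak activation to saturate the sensor. Moderately scaling up the arrestin maxima could miss by 30 percentage points or more.

**Verification.** Evidence across laboratories is mixed, so the analyst must check whether aripiprazole matches dopamine. Curves will extend to 10 µM with unconstrained maxima. All assays will be read at ten minutes with controlled GRK2 levels.

**Efficacy.** Rankings will come from Gαi1 and arrestin maxima, since saturated plateaus conceal differences.

**Bias.** Each pathway will be fitted globally to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. A denotes concentration, τ efficacy and KA the functional dissociation constant. The system maximum Em and slope n will be shared. We will subtract dopamine's log(τ/KA) from each ligand's and claim bias only where these values differ significantly between pathways. Apparent bias will be rechecked against Gαi1. Where a response is undetectable, bias will remain unquantified.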